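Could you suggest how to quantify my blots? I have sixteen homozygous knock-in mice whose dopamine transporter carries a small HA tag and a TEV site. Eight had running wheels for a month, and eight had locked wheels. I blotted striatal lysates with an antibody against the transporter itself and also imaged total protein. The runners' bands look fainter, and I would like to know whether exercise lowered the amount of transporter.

Ordinary densitometry will do. Even a small tag can smear a band and make a normal amount of protein look low beside the untagged form. That comparison calls for blotting both genotypes with and without protease and trusting the cleaved lanes. All your mice carry the same tagged protein, however, so the tag does not distinguish your groups.

Confirm that the signals are in the linear range, measure each whole band, and normalize to total protein. Report the runners' mean divided by the controls' mean, with a confidence interval across mice.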